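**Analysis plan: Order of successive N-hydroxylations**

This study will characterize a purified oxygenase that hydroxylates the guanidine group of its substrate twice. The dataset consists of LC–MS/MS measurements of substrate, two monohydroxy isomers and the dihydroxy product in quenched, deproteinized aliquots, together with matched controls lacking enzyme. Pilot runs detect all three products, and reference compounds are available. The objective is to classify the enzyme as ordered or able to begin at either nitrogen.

**Primary check.** No order will be assigned until the same aliquots have been aged and remeasured. Dihydroxyguanidines can revert spontaneously to monohydroxy forms, making an ordered enzyme appear indiscriminate. The controls contain no dihydroxy product and cannot detect this.

Aliquots will be injected at a fixed, short interval after quenching, then after 4, 24 and 168 hours at room temperature. Isomers will be quantified by calibrated diagnostic fragments relative to an internal standard. Any isomer increasing as the dihydroxy concentration, D, decreases will be recorded as having a nonenzymatic source.

**Estimation.** We will fit D(t) = D₀exp(−kt), define f as isomer gain divided by D loss, and compare fresh concentrations with f·k·∫D dt over incubation plus handling.

**Decision rule.** An isomer explained by this estimate will be reported as a proposed breakdown product. A clear excess will prompt investigation of direct formation. Early sampling and reactions starting from each isomer will test both assignments.

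**Limitations.** The approach has little precedent, quenching may change k, and growth during storage does not exclude some enzymatic production.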